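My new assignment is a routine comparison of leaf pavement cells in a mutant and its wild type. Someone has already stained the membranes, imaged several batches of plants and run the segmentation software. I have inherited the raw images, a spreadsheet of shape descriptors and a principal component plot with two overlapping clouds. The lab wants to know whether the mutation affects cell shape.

What had to happen for a cell to reach this spreadsheet? It had to be segmented, and sprawling cells with many lobes may fail more often. A mutant rich in those cells could therefore look ordinary. No statistical test can recover the absent rows.

First I will view the detected borders over the raw images and tally missing and divided cells by genotype. The decisive step is choosing cells without the software. Working blind, I will trace all complete, focused cells touching each field's diagonal and record area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). A line hits large cells more often, so the fair detection check is between found and missed cells within my tracings.

Each plant counts as one replicate. Shape-dependent detection or conflicting genotype estimates will mean reporting the traced values, and a negative conclusion needs their interval to exclude an effect that matters.

I should stay open-minded, though. This bias is not widely documented, principal components can hide small shifts anyway, and the mutant may really be normal.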